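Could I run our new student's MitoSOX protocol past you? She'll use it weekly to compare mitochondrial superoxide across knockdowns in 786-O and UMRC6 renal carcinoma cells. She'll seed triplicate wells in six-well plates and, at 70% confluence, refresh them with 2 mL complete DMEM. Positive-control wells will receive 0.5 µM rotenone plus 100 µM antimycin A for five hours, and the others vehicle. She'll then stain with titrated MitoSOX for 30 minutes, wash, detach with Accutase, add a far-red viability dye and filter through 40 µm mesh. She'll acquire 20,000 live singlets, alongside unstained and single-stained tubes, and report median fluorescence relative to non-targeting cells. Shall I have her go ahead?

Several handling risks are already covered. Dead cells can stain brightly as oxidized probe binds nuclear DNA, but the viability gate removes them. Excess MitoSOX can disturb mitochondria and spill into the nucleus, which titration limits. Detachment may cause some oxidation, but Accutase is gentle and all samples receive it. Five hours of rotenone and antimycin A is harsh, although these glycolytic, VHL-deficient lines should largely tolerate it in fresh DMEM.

If they tolerate it so well, is it certain to work as a positive control? Every weekly run will be judged by those wells, and their response in these lines is still untested. Blocked respiratory chains ordinarily leak electrons to oxygen, so theory favors a rise.

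What theory does not supply, and a small amount of experimental work suggests, is that glucose can mask the response. Glycolytic cells may stay near baseline after hours of even high inhibitor doses, yet brighten strongly when treated without glucose. Withdrawal by itself does little. The cause is unproven and not every lab sees this, but complete DMEM risks making a sound assay appear to have failed.

She should therefore give the positive-control inhibitors in glucose-free DMEM with dialyzed serum, after two PBS rinses. In the first run, she should verify this in both lines by crossing vehicle or inhibitors with the presence or absence of glucose, shortening the five hours if viability falls.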